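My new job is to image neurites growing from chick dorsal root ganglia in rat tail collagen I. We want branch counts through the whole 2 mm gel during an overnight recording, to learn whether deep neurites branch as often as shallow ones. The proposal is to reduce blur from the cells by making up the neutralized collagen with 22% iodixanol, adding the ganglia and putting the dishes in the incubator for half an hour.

Before I think about optics, I need a gel, and I doubt this recipe will give me one. Just 3% iodixanol leaves neutralized collagen I liquid after thirty minutes at 37°C. That is established for cell-free bovine material at 4 mg/mL in PBS. Mine comes from rat and contains tissue, but I should assume it is vulnerable, especially at about seven times that dose. Ganglia lying on the glass would tell me nothing about depth, and I can't rely on extra incubation to save them.

Do I need iodixanol during setting? If I did, I could photocrosslink norbornene-modified collagen with thiolated gelatin. That works, but the product is mostly gelatin, and I want neurites among native fibrils. I only need the index matched while recording, so soaking it in later looks like my best option.

I'll neutralize on ice at 1x salt, add ganglia in plain medium, and incubate at 37°C for 30–60 minutes, until set. I'll cast extra dishes alongside.

For the overlay I want isotonic medium at an index of 1.37–1.375. Using 1.335 + 0.0016 × percent iodixanol, that means about 22–25% w/v, which I'll tune on the refractometer. I'll replace the overlay two or three times. My 2 mm gels need an estimated four hours, against one hour for 1 mm, so soaking must start by early afternoon. The recording bath needs iodixanol too, or it will diffuse back out.

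The soak might affect fibrils that have already formed. I'll therefore tilt a soaked extra beside an untreated one at intervals spanning the whole recording period. If it holds equally well, I'll check that the cells are alive, spreading and extending neurites.

I'm rewriting the casting recipe without iodixanol, and I'll book the real recording once the extras pass.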